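A clumping *Bacillus* strain can build a thick biofilm on a seedling root. Rinse that root before counting colonies, and much of the clumped growth falls away, so an excellent coloniser can rank below a thinly spread one. More generally, the way a target is assembled can determine whether it survives handling, and abundance can then register as scarcity.

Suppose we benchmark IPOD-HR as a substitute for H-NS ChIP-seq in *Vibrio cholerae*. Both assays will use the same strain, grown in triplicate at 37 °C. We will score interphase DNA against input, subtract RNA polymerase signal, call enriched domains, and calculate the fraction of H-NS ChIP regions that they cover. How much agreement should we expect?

The benchmark assumes that every kind of bound DNA stays with the material we save.

| Role | Roots | IPOD-HR |
|---|---|---|
| Sorting step | Rinsing | Phenol-chloroform extraction |
| Material measured | Cells still attached | Interphase DNA |
| Material missed | Detachable clumps | Complexes recovered poorly |
| Mistaken verdict | Weak coloniser | No protein bound |

Any such loss would lower the overlap, and we might dismiss IPOD-HR as uninformative about H-NS.

The roots cannot tell us which complexes are affected, since that depends on organism and protocol. For *V. cholerae*, expect much of the ChIP territory to be missed. AT-rich, horizontally acquired H-NS regions often show extended negative scores, probably because they separate into another part of the extraction. Positive domains are a different population, higher in GC and enriched for metabolic genes.

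Run the caller on both the original and the inverted scores, deriving thresholds afresh for each. Verify negative calls in the IPOD-versus-input track before polymerase is subtracted, so that active genes do not slip in. Then report ChIP overlap separately for each sign.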